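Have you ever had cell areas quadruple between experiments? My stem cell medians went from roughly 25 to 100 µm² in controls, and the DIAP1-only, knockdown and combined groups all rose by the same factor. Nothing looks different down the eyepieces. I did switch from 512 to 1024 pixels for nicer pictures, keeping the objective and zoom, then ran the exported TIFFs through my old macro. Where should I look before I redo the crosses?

Look at the pixel calibration in your macro first. Going from 512 to 1024 pixels at the same objective and zoom halves the pixel width, so each cell covers four times as many pixels. If the macro still applies the old scale, every area quadruples, just as you found.

1. Open an original microscope file from each experiment through Bio-Formats and check Image > Properties. The new pixel width should be half the old one, with the same field width in microns.
2. Check the exported TIFFs too, since exporting can lose the calibration.
3. Search the macro for Set Scale, setVoxelSize, Properties or a hard-coded conversion factor. Also make sure Global is unticked in Analyze > Set Scale, because it can impose an old scale on new images.
4. Trace a few control cells by hand in a correctly calibrated new image. Areas near 25 µm² confirm the explanation.

Then correct the scale and rerun, ideally having the macro read the calibration from each original file. Dividing by four is fine for a quick look, but rerunning is better because settings in pixels also affect which cells are detected and how they are outlined. Double any blur or background radii given in pixels, and quadruple any pixel area limits.

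If you also compare perimeter or circularity between experiments, downsample copies of the new images to 512 and check their scale, since those measures are sensitive to sampling. You shouldn't need to redo the crosses.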